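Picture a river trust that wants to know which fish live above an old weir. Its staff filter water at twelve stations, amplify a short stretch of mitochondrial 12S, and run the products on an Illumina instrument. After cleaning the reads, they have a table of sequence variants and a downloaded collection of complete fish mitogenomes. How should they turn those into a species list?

Every name in a sequence database is somebody's claim, and matching reads inherit it. Even a perfect match to a complete mitogenome can therefore name the wrong fish, whatever your identity cutoff. So cut each reference down to your exact amplicon, build a tree, and check that it clusters with independently identified members of its species. Set aside those that do not, pending verification. Then confirm that every fish plausible in that river has a 12S reference, because an absent species produces no rival hit. Until both checks pass, keep the name provisional.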